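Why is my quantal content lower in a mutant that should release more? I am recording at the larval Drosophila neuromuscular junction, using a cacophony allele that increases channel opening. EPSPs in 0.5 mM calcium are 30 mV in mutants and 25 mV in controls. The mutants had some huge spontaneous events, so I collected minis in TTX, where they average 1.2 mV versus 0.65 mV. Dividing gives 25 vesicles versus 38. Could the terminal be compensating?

Check your denominator before invoking compensation. TTX removes the giants, but the remaining minis may still contain several vesicles, which could make your estimate roughly 40% too low. Calcium-free saline, BAPTA-AM and medians do not reliably help.

Measure quantal size from evoked release instead. Without TTX, lower calcium until about 80% of stimuli fail, so that about 90% of successes are single vesicles. Start near 0.14 mM and titrate each genotype separately, since mutants may need 0.1 mM or less. Stimulate well above threshold and collect about 100 successes at the expected latency. The center of the first histogram peak above the failures is q.

Then calculate m = V/[q(1 − V/D)], where V is your EPSP in 0.5 mM calcium and D is reversal potential minus resting potential. Resting potential and input resistance must be comparable between salines.

The evidence for multivesicular minis is indirect, so lower calcium again and confirm that the peak stays put. A peak matching control minis favors multivesicular events, whereas a persistently shifted peak suggests larger quanta.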